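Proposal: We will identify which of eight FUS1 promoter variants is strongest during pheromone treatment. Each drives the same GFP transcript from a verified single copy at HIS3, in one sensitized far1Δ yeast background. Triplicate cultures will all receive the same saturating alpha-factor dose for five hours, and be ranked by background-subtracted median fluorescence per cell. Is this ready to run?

Review: Copy number differences would be the usual objection, but verified single integrations dispose of that. I also considered that the treatment can affect steps between the property of interest and its readout, creating differences of its own. Mice lacking alpha-synuclein, for instance, can walk worse after spinal injury despite better nerve survival, probably because walking also needs dopamine.

Pheromone does have such an effect. It raises reporter per cell about three- to fourfold in sensitized yeast regardless of promoter, even in far1Δ, with dose and Ste12 dependence. Claims of induction therefore need side-scatter normalization and constitutive controls.

To upset a ranking, however, that multiplier must differ between samples. Yours share a background, dose and duration, and you are comparing only treated cultures. Multiplying all eight values by a common factor leaves their order intact. Run the plan as written, and choose the variant that is reproducibly brightest.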